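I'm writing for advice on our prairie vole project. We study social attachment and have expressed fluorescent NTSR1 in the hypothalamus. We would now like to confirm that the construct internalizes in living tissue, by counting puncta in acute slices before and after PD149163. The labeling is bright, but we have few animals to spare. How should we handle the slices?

Most people would recover them in ordinary buffer, but peptide probably released during cutting can drive receptors inward early, making a working construct look unresponsive. Instead, add the reversible antagonist SR48692 at 1 μM during recovery and holding. Remove it only for imaging, take a baseline in drug-free ACSF, then follow puncta for an hour in 10 μM PD149163. That much agonist should overcome carryover. The advantage rests on qualitative observations in mice, so split your first vole's slices between protected and ordinary recovery to check it.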